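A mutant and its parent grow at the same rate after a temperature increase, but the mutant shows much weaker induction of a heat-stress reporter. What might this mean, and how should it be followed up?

Most likely the mutant has a reduced response that doesn't limit growth at this temperature. Much of the heat shock response protects against later, harsher stress, so growth and induction can easily come apart. The alternatives are a reporter artefact, a higher baseline that shrinks the fold change, or a response with different timing.

Start with one time course in three independent clones per strain at matched density, sampling at about 0, 10, 20, 40 and 90 minutes. Measure reporter signal, reporter RNA and two or three native heat shock transcripts, using reference genes that are stable in heat.

- If native transcripts are also low, the defect is real. Complement the mutation to confirm the cause, then examine the regulator driving that promoter.
- If only the reporter is weak, check its copy number and sequence, or rebuild the strain. Normal RNA with weak signal points to translation, folding or turnover.
- If levels start high, the mutant may already be stressed, so compare absolute levels.
- If the peak shifts, compare whole curves.

Then test whether it matters by counting survivors of a severe heat shock, with and without a mild pretreatment. Less protection from pretreatment would indicate impaired acquired thermotolerance. If survival matches too, try a higher growth temperature or a competition assay, which detects costs that growth curves miss. If this is yeast near its upper limit, a growth difference may not show for the first day or two, so dilute both strains to OD600 0.1 daily for about a week in the heat and compare their 24-hour densities once stable.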